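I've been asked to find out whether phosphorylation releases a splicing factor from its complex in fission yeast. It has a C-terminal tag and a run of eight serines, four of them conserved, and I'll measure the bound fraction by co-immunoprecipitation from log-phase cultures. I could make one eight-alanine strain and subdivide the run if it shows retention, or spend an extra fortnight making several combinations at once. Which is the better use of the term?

The first route has a stopping rule: if the most drastic change does nothing, lesser ones are presumed to do nothing too. Yet a partly altered region can obstruct a process that runs happily once the whole region is replaced. I remember this from receptors cleared off the cell surface by a ubiquitin ligase. Single substitutions in the membrane-spanning helix can block clearance while an entirely featureless helix allows it, and nobody knows why.

My serines might help hold the factor in place as well as receive the signal to leave. Losing the main targets would then trap it, while losing all eight could let it slip off unprompted, and I'd report that phosphorylation is irrelevant.

A full alanine mutant can erase a subset's defect in a budding yeast ribosome assembly factor, probably through looser binding. For my protein that's only a suspicion, but it justifies the fortnight. I'll mutate the conserved four, pairs within them, the other four and all eight, and test them beside wild type. If a subset sticks and the full mutant doesn't, I'll compare salt extraction, where a weakened binder should come off more easily.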